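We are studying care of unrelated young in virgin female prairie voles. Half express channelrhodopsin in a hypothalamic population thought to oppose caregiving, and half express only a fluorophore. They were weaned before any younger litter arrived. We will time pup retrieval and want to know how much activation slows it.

Each latency reflects current stimulation plus whatever earlier encounters taught. In virgin mice, one unstimulated first encounter can establish parenting that perifornical urocortin-3 activation no longer overrides. If voles learn similarly, stimulation minus baseline approaches zero even for an effective circuit. The reference session must therefore follow stimulation.

Keep females pup-naive and run laser ON, OFF, ON, treating controls identically to measure practice. Test the group-by-session interaction, expecting the deficit mainly in session three. The mouse evidence is thin and may not transfer, so pilot both starting orders if animals allow.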